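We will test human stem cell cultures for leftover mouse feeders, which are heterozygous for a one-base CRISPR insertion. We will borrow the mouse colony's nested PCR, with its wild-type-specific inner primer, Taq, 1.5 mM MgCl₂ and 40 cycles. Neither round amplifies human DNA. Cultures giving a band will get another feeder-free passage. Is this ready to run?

Cross-reaction is the obvious worry, but these primers give nothing from human DNA.

Less obviously, one base is supposed to disable priming, and a weakened reaction, repeated enough, can still yield plenty. In knockout screens, indel alleles can thus pass for wild type. Labs' results vary, so those screens need hotter annealing and 0.8–1.0 mM MgCl₂ tested on known mutants.

Here, however, both alleles belong to the feeders. The insertion may well amplify, but its band would correctly report mouse DNA. Go ahead.

1. Include the usual feeder, human-only and water controls.
2. Run both rounds as drafted, at 1.5 mM MgCl₂.
3. Passage positive cultures again, whichever allele supplied the band.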